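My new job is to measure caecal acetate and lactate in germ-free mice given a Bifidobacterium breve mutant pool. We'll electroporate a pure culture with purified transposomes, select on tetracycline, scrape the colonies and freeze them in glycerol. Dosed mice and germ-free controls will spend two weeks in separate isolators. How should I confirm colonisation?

Scraping collects everything alive on a plate, and an empty gut lets stowaways multiply. With libraries made by mating, the E. coli donor can survive antibiotic selection even without the diaminopimelic acid it needs. It could then alter these very acids while recipient-specific qPCR showed nothing amiss.

But that requires a live donor somewhere in the library's history. Our transposon goes in as purified DNA and protein, by electric pulse, so there is no second organism to carry over and no reason to search for one.

Ordinary B. breve qPCR will do. I'll extract weighed stool samples, run them with a standard curve, blanks and the germ-free controls, and report loads per gram beside the metabolite results.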